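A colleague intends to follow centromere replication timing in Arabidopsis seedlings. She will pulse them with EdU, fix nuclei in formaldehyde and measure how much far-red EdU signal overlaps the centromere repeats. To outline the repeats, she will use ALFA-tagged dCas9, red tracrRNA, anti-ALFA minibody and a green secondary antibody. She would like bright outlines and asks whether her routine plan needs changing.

Most people would first try a short tag array with flexible linkers. However, GGGGS linkers give six N-terminal tags no measurable boost, whereas signal relative to tracrRNA increases nearly proportionally from three tags to twelve. She should use six per terminus, linkers retained, for about twice the signal of three per terminus. Twelve per terminus appears worse, but only to the eye, and why remains uncertain. She should compare the three- and six-per-terminus proteins at equal molarity and exposure, and proceed with six if green roughly doubles while red and background are unchanged.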